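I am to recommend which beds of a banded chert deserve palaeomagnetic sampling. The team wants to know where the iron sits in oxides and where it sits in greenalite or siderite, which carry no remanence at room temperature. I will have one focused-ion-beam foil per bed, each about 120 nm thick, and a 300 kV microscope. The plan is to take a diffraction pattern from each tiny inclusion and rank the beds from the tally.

My ranking will only be as good as my indexing. A buried inclusion's first pattern can include quartz reflections and double diffraction, and I could mistake those for an oxide's spots.

Quartz is reported to stop interfering at this voltage in one chert at least, while greenalite and siderite go on diffracting. I cannot assume that for oxides, so I need a spare grain of each kind. After saving any quartz data, since the damage is permanent, I will take a low-dose pattern and then timed patterns at constant tilt and flux. The mineral's own reflections must survive, with no changed or new spacings, while the quartz becomes a halo. Double-diffraction spots will leave with the quartz, so their loss doesn't count as damage.

To count a grain as greenalite, I want the 7.2 Å basal spacing and the superlattice near 23 Å, supported by X-ray spectra from grains spanning a foil about 70 nm thick.

Minerals that fail the test will get low-dose nanobeam diffraction on foil-spanning grains. For those that pass, I will let the quartz spots fade and build my tally from the later patterns.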